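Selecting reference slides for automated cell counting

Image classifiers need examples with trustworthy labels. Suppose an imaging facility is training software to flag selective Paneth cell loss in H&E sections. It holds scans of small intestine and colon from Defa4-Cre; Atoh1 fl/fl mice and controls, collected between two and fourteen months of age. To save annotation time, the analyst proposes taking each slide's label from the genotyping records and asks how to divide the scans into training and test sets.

A constitutive Cre model can keep its regional specificity while losing its cell type specificity. In this cross, aging small intestine also loses goblet and enteroendocrine cells, whereas the colon is spared. Labels based on genotype could thus teach the software to detect missing goblet cells. Before splitting the scans, group them by age and region, and stain adjacent sections for lysozyme, MUC2, and chromogranin A beside age-matched controls. Label each by the lineages actually absent. Age alone is insufficient, because the evidence is scant, involves TNF overexpression, and leaves onset undetermined.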